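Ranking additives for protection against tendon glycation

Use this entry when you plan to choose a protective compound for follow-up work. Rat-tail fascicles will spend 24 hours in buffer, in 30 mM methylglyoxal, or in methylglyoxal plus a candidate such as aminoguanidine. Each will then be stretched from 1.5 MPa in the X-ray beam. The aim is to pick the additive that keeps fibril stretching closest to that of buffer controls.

1. Compare first-frame periods, D₀, across all arms at matched load and hydration before scoring anything. Methylglyoxal alone shortens the rat-tail period by almost 2 nm under these conditions, which is worth about three percentage points of strain. Each additive's effect on that baseline needs measuring.

2. Keep ordinary strain for comparisons where the D₀ gap is within precision or minor against control extension to yield, normally 2–3 nm. Such arms effectively share a starting point.

3. For larger gaps, start by reading absolute D at tissue yield, using a 0.2% strain offset. An arm that both starts and finishes short can show perfectly normal strain and be mistaken for a protected one.

4. Subtract the buffer values to obtain ΔD₀ and ΔD_yield. List them separately, because Δextension = ΔD_yield − ΔD₀ and the terms can cancel.

5. Put strain and stress beside them, since fascicles at the same period can carry very different loads.

6. Advance the additive that stays nearest to buffer in starting period, yield period and stress together.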